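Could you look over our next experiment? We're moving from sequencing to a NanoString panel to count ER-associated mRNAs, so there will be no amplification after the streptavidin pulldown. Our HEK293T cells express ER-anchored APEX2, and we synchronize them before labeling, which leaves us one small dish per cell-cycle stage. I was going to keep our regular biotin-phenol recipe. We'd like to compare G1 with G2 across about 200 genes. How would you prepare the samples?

I would switch to biotin-aniline and use it at 5 mM. Without amplification you need every molecule, and the traditional 0.5 mM holds RNA recovery down. Don't simply concentrate your biotin-phenol, because that also pulls in substantially more RNA from elsewhere. Biotin-aniline stays selective and is well tolerated before peroxide is added.

Load for 30 minutes at 37°C, give 1 mM peroxide for 10 seconds, then quench and extract promptly. Your gain needs measuring, so try both doses on spare dishes. Keep 5 mM if secretory mRNA recovery climbs without losing ground against a nuclear control.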